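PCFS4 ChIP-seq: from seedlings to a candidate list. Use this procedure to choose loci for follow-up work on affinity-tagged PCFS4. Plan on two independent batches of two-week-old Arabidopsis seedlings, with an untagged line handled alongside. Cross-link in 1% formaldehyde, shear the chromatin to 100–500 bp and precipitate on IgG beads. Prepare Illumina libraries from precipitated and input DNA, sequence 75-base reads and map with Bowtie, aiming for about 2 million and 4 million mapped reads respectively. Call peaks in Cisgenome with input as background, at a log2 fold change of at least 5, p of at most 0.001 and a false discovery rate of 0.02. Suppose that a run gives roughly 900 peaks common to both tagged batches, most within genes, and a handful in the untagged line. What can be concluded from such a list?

The main question is whether shallow sequencing, library preparation or peak calling could manufacture these peaks. Two million reads across the Arabidopsis genome give roughly five reads per 300 bp window. A log2 fold change of 5 means 32-fold enrichment, corresponding to roughly 150 reads against that average background, far beyond sampling noise. A sparse input window or a PCR jackpot could inflate an individual peak, but would rarely recur at the same position in independent batches.

Systematic artefacts, such as amplification bias, collapsed repeats or sticky, highly transcribed chromatin, could recur. However, they should also appear in the untagged line processed alongside. To explain the list, they would need to produce hundreds of peaks there, and only a handful appear.

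The roughly 900 shared peaks can therefore be taken as reproducible, tag-dependent sites of PCFS4 association, mostly within genes, and form a sound candidate list once any overlapping the untagged peaks are removed. The modest depth and strict threshold favour strong sites, so absence from the list does not exclude binding. Whether PCFS4 regulates these genes is the question for follow-up, starting with the strongest shared peaks.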